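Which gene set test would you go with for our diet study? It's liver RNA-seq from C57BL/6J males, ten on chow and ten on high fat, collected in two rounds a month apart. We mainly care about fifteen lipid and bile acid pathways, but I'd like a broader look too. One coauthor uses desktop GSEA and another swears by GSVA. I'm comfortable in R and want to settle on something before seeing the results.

I'd use limma-voom, with fry for your fifteen pathways and camera for the broader look. Both can adjust for collection round and account for correlation between genes. Fry asks whether a pathway changes at all, which suits prespecified hypotheses. Camera asks whether it changes more than other genes, which helps when a diet shifts much of the liver transcriptome.

Here is the plan I'd circulate before anyone sees results:

- Filter with filterByExpr, normalize by TMM and run voom with the design ~ round + diet. Both diets need to appear in each round, since no test can separate diet from round if they coincide.
- Fix the fifteen gene lists now, and run fry with an FDR cutoff of 0.05 across those alone. Make the directional test primary, but report the mixed test too, since genes within a pathway can move in opposite directions.
- Run camera on mouse Hallmark and Reactome sets with about 15 to 500 expressed genes, correcting within each collection. Keep the default inter-gene correlation of 0.01 for exploration. Setting inter.gene.cor = NA estimates it per set and is more conservative.
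- Plot gene-level fold changes for each main pathway, because most of the fifteen may be significant and effect size will tell you more.

Ten per group is enough for desktop GSEA with phenotype permutation, but its standard analysis doesn't adjust for round. If your inbred mice vary very little, a few abundant, changed genes can also make a set look enriched. Plot signal-to-noise against mean count, and if the spread keeps widening, use preranked GSEA with the classic statistic, checked against camera. GSVA is better when you want a score per mouse, for example to relate a pathway to liver triglycerides, and you can analyze those scores with the same design. I'd label either as secondary.

Check the housing, too. Diet is usually assigned by cage, so if mice shared cages, block on cage with duplicateCorrelation and pass the block and correlation to fry. For camera, summing counts by cage is a simple check. Finally, split bile acid synthesis from transport when defining your sets, so opposing responses don't cancel.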